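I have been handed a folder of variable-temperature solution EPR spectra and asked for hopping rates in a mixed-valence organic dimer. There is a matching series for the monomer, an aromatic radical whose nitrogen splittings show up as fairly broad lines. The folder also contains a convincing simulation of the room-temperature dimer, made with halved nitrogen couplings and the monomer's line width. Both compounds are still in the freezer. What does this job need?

I cannot conclude from that simulation that protons are negligible or that exchange has reached the fast limit. Hopping narrows unresolved proton structure, finite rates broaden lines, and the two may cancel. Exchanging only nitrogen could still fail.

I need ¹H ENDOR of both compounds, then the largest isotropic proton couplings included in my exchange model. At each temperature, I will refit the monomer's residual width at negligible exchange so that protons count only once, fix it, and fit only the dimer's rate. Evidence for the bias is thin, so I will compare fits with and without protons.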